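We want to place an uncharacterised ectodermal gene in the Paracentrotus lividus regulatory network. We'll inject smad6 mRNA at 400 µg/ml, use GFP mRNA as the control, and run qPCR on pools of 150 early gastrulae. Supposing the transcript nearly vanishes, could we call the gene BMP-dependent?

That comparison captures everything the inhibitor does, so any action on another pathway gets booked to the intended one. Sleep researchers face this with ivermectin, which silences engineered neurons but at high doses keeps even control mice awake, making those neurons look sleep-promoting.

Smad6 probably reaches Nodal signalling, which uses machinery related to BMP's. A ventral gene needing only Nodal could therefore vanish and be wrongly placed under BMP.

So you couldn't call it that yet. Smad6 is selective below about 180 µg/ml, where the ciliary band marker onecut/hnf6 expands dorsally. Above about 220, it also suppresses Nodal targets and that marker covers the ectoderm. Titrate until in situ staining shows dorsal msx gone and ventral chordin retained. Measure your gene at that dose, alongside BMP2/4 morphants.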